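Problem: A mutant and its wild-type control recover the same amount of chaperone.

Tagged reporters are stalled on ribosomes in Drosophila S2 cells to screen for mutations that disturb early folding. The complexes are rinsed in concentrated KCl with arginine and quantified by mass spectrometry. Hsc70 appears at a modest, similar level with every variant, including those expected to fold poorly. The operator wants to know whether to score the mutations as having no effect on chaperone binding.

Possible cause: The signal may come from the ribosome that all variants share. Harsh rinsing can remove chain-bound Hsc70 while also dislodging the 40S subunit, which may offer the chaperone flexible segments of the 60S instead. This mechanism is inferred from limited work on human complexes and needs verifying in flies.

Diagnosis: Work through these checks before scoring.

1. Normalize iBAQ abundances to the mean of the large-subunit proteins. The reporter should be close to one. Low small-subunit values accompanied by eIF6 point to bare 60S particles.
2. Process several reporter lengths the same way, covering unfolded and folded states. Hsc70 that stays steady alongside eIF6 suggests a shared site.
3. Locate the chaperone, which is the most telling check. Exchange into HEPES, magnesium and 100 mM KCl without arginine, crosslink with DSBU, and search the spectra against all proteins present. Look for Hsc70 links to interface proteins such as eL24, and make sure the reporter gives links of its own.

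Action: If levels are steady and contacts are confined to the ribosome, treat the signal as likely background and leave the mutants unscored. Repeat the screen with milder washes.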